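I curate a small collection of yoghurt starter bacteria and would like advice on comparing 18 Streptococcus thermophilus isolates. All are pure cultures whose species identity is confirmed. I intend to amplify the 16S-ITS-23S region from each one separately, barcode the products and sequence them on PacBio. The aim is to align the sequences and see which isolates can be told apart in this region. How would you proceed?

You can use a standard sequence comparison. These amplicons need special care in mixed communities, where an abundant genus may receive no reads and be mistaken for a rare one. That concern has modest backing and isn't borne out uniformly across labs, so people profiling communities should check their own process against a mock.

Each of your tubes holds one identified organism, and you will infer nothing about abundance. An isolate that gives no reads is simply a failed reaction to repeat.

Generate high-accuracy consensus reads, separate them by barcode, trim the primers, then denoise and remove chimeras. Keep every well-supported variant from each isolate, since a genome carries several ribosomal operons and they can differ. Align the variants and compare each isolate's set, paying particular attention to the spacer. Matching sets mean that this region cannot separate two isolates, although they may differ elsewhere in the genome.

Go ahead with the 18 libraries and your usual no-template control, and group the isolates by their sequence variants.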